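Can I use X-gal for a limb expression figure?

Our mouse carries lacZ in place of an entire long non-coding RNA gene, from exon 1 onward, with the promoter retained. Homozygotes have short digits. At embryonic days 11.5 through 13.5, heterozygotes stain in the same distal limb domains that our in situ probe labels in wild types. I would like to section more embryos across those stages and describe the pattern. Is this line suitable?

A reporter shows the output of the edited locus, which can differ from that of the intact gene even when the promoter remains. A replacement beginning in exon 1 can therefore produce a knockout phenotype without reporting expression. The near-complete Hotair replacement behaves this way, although direct evidence is limited to that locus. You would need to worry if your design matched a failed reporter, or if correct targeting and short digits were your only support.

However, your heterozygotes already stain where the endogenous RNA is found, in the tissue and at the stages you want to describe. That agreement validates this exact allele for your purpose. Exon 1 replacements often work, and you have no reason to rebuild yours from exon 2.

Go ahead as planned. Collect heterozygotes at each stage, fix them lightly, and stain them in X-gal alongside wild-type littermates to show background. Keep the conditions consistent, then postfix and section the limbs. Put a matching in situ image in the figure, and name the allele in the legend.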